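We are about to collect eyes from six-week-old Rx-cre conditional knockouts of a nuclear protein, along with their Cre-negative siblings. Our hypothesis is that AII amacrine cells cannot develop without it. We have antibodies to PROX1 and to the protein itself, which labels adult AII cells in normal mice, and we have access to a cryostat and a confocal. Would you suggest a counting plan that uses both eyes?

Most people would begin with dorsoventral sections through the optic nerve head. However, Rx-cre can leave those regions mosaic while deleting fully in nasal retina. For a cell-autonomous effect, observed loss is roughly true loss times the fraction recombined, so an absolute requirement could appear partial.

Mark each eye before removing it and note its side. Begin by staining oriented wholemounts for your protein. Support for the nasal pattern is slim, so choose regions by where your staining disappears.

Cut one eye per mouse along the nasotemporal axis, keeping sections near the nerve head. Count bright PROX1 nuclei bordering the inner plexiform layer, and confirm with a second AII marker. Your key comparison is fully deleted nasal retina against nasal control retina at the same eccentricity. Tabulate temporal fields on their own.

Flatten the other eye and count a central and a peripheral 0.045 mm² field per quadrant. Multiply mean density by retinal area, retaining the quadrant figures.

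Lastly, co-stain the remaining AII cells for your protein. If all are positive, escape from recombination explains their presence.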